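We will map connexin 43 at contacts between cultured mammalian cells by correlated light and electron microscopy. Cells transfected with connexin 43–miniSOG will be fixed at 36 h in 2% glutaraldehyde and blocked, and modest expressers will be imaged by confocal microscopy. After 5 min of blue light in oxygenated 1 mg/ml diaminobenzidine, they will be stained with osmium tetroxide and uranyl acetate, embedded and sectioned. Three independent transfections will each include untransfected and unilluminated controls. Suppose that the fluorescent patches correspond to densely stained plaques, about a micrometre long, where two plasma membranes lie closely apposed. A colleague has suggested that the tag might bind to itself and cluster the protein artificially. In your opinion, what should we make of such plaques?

Consider a connexin 43 molecule during the 36 hours before fixation. It enters the endoplasmic reticulum membrane, joins a hexamer, travels to the surface and docks with a partner on the neighbouring cell. The resulting channels naturally pack into plaques, which turn over within hours. Glutaraldehyde then crosslinks the molecule within minutes, so it cannot regroup during blocking, imaging or illumination. The diaminobenzidine polymer simply deposits around it.

Could the tag have caused the clustering beforehand? Crowding in a membrane favours even weak association, but miniSOG is a small, monomeric domain. It also sits in the cytoplasm, where it cannot bridge the extracellular gap. To explain these structures, it would have to mimic both the packing and the close membrane apposition that untagged connexin already produces. Choosing modest expressers makes aggregation less likely still.

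A terminal tag can alter plaque size, for example by obstructing ZO-1 binding at the C terminus. That would matter for precise size comparisons, but a micrometre is an ordinary length and does not call their identity into question.

Provided the controls lack the dense deposit, the plaques should be read as gap junctions containing connexin 43–miniSOG. Artificial clustering by the tag is an unlikely explanation.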